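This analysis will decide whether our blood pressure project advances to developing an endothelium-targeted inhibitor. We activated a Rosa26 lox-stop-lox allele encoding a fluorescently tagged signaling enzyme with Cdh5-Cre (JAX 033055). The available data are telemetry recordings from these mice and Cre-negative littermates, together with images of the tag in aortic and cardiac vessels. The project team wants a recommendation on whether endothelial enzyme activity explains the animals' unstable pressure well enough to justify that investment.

A quick recommendation could aim the inhibitor at the wrong cell type. This driver also recombines in nearly all nodose and dorsal root ganglion neurons, and vagal sensory neurons help regulate blood pressure. Cre-negative littermates lack the added enzyme in both neurons and vessels, so they cannot separate the two explanations.

1. We will treat sensory neurons as expressing the enzyme until shown otherwise. Adult Cdh5 expression data will not settle this, because the promoter probably acts briefly in the embryo and excision is irreversible.
2. We will section nodose, lumbar dorsal root and stellate ganglia from several untreated adults and stain for NeuN and CD31. Tagged vessels will serve as positive controls, and littermates without the allele will define autofluorescence.
3. For each ganglion type, we will divide tagged NeuN-positive cells by all NeuN-positive cells. We expect the sympathetic stellate neurons to be negative, so they will be reported separately. Direct counts are needed because the known pattern rests on few animals and one Rosa26 allele.
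4. As the deciding experiment, we will cross the same allele to Tie2-Cre (JAX 008863), which spares dorsal root ganglion neurons. We will inspect its nodose ganglia too, confirm comparable endothelial enzyme activity with both drivers, and repeat the telemetry with littermate controls.
5. If pressure is unstable with both drivers, and neurons are spared in the Tie2-Cre cross, we will conclude that neuronal expression is unnecessary. We will recommend advancing once blood lineages, which both drivers target, have been considered.
6. If pressure is unstable only when neurons are recombined, we will regard neurons as implicated and recommend pausing development. Endothelium might still contribute, but the data would not show that treating it alone is enough.

No recommendation will be issued before the second cross has been analyzed.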